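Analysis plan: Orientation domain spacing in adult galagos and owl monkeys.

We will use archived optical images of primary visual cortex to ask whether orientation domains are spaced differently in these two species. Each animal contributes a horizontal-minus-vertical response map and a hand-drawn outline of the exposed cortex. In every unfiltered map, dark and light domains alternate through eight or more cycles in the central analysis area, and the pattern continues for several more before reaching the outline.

Spacing will be estimated by a standard wavelet fit and compared directly between species. We considered whether the outlines could determine the estimates. That can happen when activity is widespread and lacks clear modules, leaving the boundary as the main feature to fit, and it calls for a uniform-map null for each animal. All of our maps show many cycles well inside the boundary before any filtering, so we will not make the comparison conditional on such a null.

1. We will convert all maps to a common physical scale and apply the same broad spatial filter.
2. We will fit Morlet wavelets with k = 7 at 24 orientations, using 0.005 mm steps over a range that brackets the visible repeat distance in both species.
3. We will average the best local wavelengths across the central area to obtain one value per animal.
4. We will compare species with Welch's t-test and report both means and the confidence interval of their difference.

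Any difference will be interpreted as a difference in the spacing of evoked orientation domains in adults.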